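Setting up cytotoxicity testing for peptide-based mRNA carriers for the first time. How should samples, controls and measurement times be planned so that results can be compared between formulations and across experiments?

Fix one protocol and run every formulation on the same plate. Start with 10,000 cells per well in 96-well plates, seeded overnight, and test 25 to 400 ng mRNA in twofold steps. Record peptide concentration too, since it usually drives toxicity. Keep serum, volume, passage range and particle age constant, and fill edge wells with PBS. Log mixing dates, since WRAP5 particles, and possibly other amphipathic carriers, can become less toxic over weeks at 4 °C.

Include untreated cells, vehicle, peptide alone, mRNA alone, a Triton lysis control and one reference formulation on every plate. Cell-free wells containing particles help reveal assay interference.

Measure LDH after four hours of exposure, before changing medium, then ATP or resazurin at 24 hours. Subtract backgrounds, normalising LDH to full lysis and viability to vehicle.

Run triplicates on three separate days with fresh preparations. Measure expression alongside, because poor delivery can look reassuringly harmless.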